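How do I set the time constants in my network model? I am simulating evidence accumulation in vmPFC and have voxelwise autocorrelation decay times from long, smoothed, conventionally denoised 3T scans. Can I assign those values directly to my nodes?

Your slowest nodes might end up representing the worst signal, because noise near the sinuses can prolong autocorrelation. Results vary across labs, so first plot your decay times against tSNR, each voxel's pre-denoising mean divided by its temporal standard deviation. Regress out tSNR, repeat separately in data from another scanner, and correlate the residual maps. Build in only the relative pattern that replicates, remembering that even this could include anatomical artifacts. Leave the overall scale as a free parameter, since durations can shift about twofold between acquisitions.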